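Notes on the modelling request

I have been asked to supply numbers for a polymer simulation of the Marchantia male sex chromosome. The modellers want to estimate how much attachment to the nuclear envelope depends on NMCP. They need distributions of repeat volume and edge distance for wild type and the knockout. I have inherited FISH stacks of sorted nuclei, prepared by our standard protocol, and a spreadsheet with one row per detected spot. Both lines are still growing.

A quick fit could understate NMCP's contribution, because my spreadsheet omits blank nuclei, possibly the most altered ones. Formaldehyde levels that work in wild type can extinguish the knockout's signal. I'll first count detection among all intact nuclei. If the knockout lags, I'll fix fresh tissue of both lines at 0.1%, with 0.3% and 1% alongside because that starting value is thinly supported. The modellers will get measurements and detection rates from one shared concentration that preserves nuclear shape, keeps the wild-type spot compact and peripheral, and labels both lines comparably well.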